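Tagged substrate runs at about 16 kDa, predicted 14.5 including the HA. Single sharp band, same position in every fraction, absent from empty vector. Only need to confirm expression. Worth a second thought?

No, that confirms expression. A 1.5 kDa difference is well within normal SDS-PAGE variation for a small tagged protein, especially against a prestained ladder, and a single sharp band absent from the empty vector is just what you want. Report it as migrating at about 16 kDa and carry on.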